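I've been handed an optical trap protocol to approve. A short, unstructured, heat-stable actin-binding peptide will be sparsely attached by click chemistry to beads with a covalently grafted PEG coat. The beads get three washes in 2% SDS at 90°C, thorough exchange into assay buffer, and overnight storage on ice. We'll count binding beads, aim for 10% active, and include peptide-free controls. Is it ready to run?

The count assumes that whatever remains on a support is bonded to it. That often fails, because a coating can keep molecules through an accumulation of weak attractions. In force assays, such passengers can make a bead bind once, probably leaving when pulled, so the active fraction reads high and lifetimes may read short.

For that to happen, though, noncovalently held material has to survive the preparation. Folded proteins usually get gentle washes, which give it the chance. These beads get repeated hot SDS, the standard way to strip adsorbed polypeptide. The click linkage and grafted coat remain, and the peptide has no fold to lose.

I therefore have no reason to add a mock coupling or disqualify beads for binding only once. I'll approve the protocol as written: count the binders, run the peptide-free controls, and dilute to about one active bead in ten.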